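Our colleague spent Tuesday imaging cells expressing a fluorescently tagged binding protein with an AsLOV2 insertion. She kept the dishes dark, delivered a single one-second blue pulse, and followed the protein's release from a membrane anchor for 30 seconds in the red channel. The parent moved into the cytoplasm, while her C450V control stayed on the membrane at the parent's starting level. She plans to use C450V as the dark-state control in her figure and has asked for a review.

Her choice is sound, and she can prepare the figure as planned.

C450V becomes a concern when blue light stays on for hours and the output, such as an expressed reporter, accumulates. Under those conditions, weak signaling without the flavin adduct can grow into a tenfold or greater response, and Q513L is the preferable first control. Here the light lasts one second, and the measurement is the position of existing protein over half a minute. There is neither a prolonged exposure nor a product collecting over time.

She should do the ordinary analysis. For each cell, she subtracts image background, divides membrane intensity by cytoplasmic intensity, and plots that value before and after the pulse for both constructs. The mutant's starting level already matches the dark parent's, which shows that it still binds its anchor.

Reports on these mutants vary, so the control's own trace is the right check, and hers stays put under the actual protocol. No further cloning is needed for this experiment.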